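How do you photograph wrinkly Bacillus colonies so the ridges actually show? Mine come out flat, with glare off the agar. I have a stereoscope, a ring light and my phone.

Light the colony from one side at a low angle. A ring light mounted around the objective fills in the shadows that make ridges visible and reflects straight back off the agar.

Take the ring light off, cover all but a short section with foil or card, and stand it beside the plate, about 15 to 30 degrees above the agar. A small LED torch works too. Remove the lid, turn off the room lights, and put the plate on matte black paper or velvet. Lower the light until the wrinkles stand out, stopping before the dish wall shades the colony. If the far side is too dark, prop a white card opposite.

For the phone:

- Use a cheap eyepiece adapter and the timer to avoid shake.
- Stay on the main camera, with flash, HDR and automatic macro switching off.
- Lock focus on the ridges, then reduce exposure until the brightest crests retain detail.
- Keep the stereoscope magnification low for greater depth of field. If the colony doesn't fit, skip the scope and rest the phone on a box about 15 cm above it.

If the picture still disappoints:

- Bright spots usually mean moisture, so let cold plates warm up and dry them open in a hood for ten minutes.
- Harsh highlights soften with tracing paper over the light.
- Stubborn glare can be removed with polarising film over both the light and the lens. Rotate one until the reflection disappears.
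- Colonies that look flat even by eye under side lighting may need longer or a different medium. For B. subtilis, about three days at 30 °C on MSgg or LBGM usually gives strong wrinkles.

Once you like the result, tape down the light and keep the same exposure and white balance for every strain, since lighting alone can make one look more wrinkled. Photograph a ruler at agar height at each magnification for your scale bars.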